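Expansion microscopy reveals fine structure by swelling specimens in a gel. The gel's enlargement predicts a trypanosome's length well, but underpredicts the spacing of microtubules beneath its surface. Structures probably swell differently, though the reference spacing could be wrong.

Chemists removing sulfur with copper meet the reverse error. Fine powder degrades some pesticides, so they expect heavy losses from coarse, rinsed granules, which preserve them well in solvent, probably through having less surface. Each prediction imports another material's behaviour.

**Exercise**

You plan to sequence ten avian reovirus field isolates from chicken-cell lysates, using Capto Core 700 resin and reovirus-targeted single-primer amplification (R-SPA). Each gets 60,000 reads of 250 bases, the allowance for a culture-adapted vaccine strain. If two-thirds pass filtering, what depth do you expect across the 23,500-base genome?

**Solution**

The allowance crosses between sample types, bringing the original's composition along as an assumption. The vaccine strain corresponds to the gel or powder, and field isolates to the microtubules or granules. Its share, around half viral, promises roughly 200×, which is far too optimistic.

Field isolates prepared this way are typically 1–5% viral, so expect about 4–20× and probable gaps. The adapted strain hides this, possibly through higher titer. Always deplete host rRNA before reverse transcription: hybridize probes for chicken 18S, 28S and mitochondrial RNAs, apply RNase H, then DNase I, and bead-clean. This usually gives over 50%. For uncharacterized isolates, allow for 10% with 280,000 reads each.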